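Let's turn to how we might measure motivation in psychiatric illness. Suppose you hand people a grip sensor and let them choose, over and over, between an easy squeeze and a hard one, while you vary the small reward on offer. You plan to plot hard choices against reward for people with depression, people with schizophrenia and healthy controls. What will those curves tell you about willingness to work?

You can't say until you know how many people in each curve chose hard every time. In some samples, that's about a quarter of either patient group, some three times the control figure. Nobody has established why. It might be a simplified decision rule, or the squeeze might just be too easy.

In depression, these people supply most of the apparent extra willingness at low reward. In schizophrenia, they don't yield a significant difference at any one reward, but the group-by-reward interaction is significant only with them included. And results vary among labs, with the excess reportedly sometimes absent in schizophrenia, so look for yourself.

Count them in every group. Draw your curves with them, then without them, and compare estimates and confidence intervals at the bottom, at the top and for the rise. If patients drop below controls at the top only after exclusion, hold that conclusion loosely, because you've just removed their highest scorers.

When these people are rare, evenly shared and change little, state the counts and keep everybody. When they aren't, show the rates and both sets of curves.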